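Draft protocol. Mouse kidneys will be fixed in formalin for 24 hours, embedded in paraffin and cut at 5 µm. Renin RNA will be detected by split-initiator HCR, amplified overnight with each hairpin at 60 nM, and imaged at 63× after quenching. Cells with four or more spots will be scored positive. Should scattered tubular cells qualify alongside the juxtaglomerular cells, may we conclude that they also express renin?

Comments. The new claim would rest on sparse spots produced by prolonged exposure to abundant amplifying reagent. Under such conditions, some signal may arise independently of the target, and it matters most in cells with little or none of their own.

In human paraffin sections, overnight HCR at this concentration can give nonspecific signal, probably from excess hairpins lodging in tissue or assembling spontaneously. I suspect that mouse kidney behaves similarly. If so, silent tubular cells could reach four spots, and correct juxtaglomerular staining would not vouch for them. The conclusion would not yet follow.

Lowering the hairpins to 6 nM, with the incubation unchanged, reportedly reduces this background. The evidence is limited and does not cover kidney, so test it as follows.

1. Prepare 6 nM hairpins by adding 1 µL of each 3 µM stock, separately heated and cooled, to 498 µL of amplification buffer. Prepare 20 and 60 nM mixtures too.
2. Amplify adjacent sections for 12 to 16 hours, including a no-probe section at every concentration.
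3. Leave hairpins off one further section to identify autofluorescence.
4. Select the lowest concentration that preserves juxtaglomerular detection, and pursue the tubular signal only if it clearly exceeds the matching no-probe counts.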